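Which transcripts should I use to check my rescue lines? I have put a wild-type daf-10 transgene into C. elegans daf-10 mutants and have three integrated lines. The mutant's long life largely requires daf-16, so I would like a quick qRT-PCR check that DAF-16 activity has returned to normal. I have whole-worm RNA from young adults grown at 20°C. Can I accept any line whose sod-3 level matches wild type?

A line that rescued nothing would probably pass that check. Young adult daf-10 mutants already have roughly normal sod-3 and mtl-1. Their DAF-16-like signature consists mainly of lower expression of genes that DAF-16 represses, so look for those transcripts to recover.

Measure dod-24, dod-17 and C32H11.4 in wild type, the unrescued mutant and each line, on identical bacteria. Add sodh-1 as a less certain induced marker. Use several reference genes and at least three biological replicates. Calculate log2 fold change against wild type as −ΔΔCt, and average repressed and induced genes separately. Expect the repressed genes at about a quarter of normal without rescue. Confirm this in your parent strain, since the evidence comes mostly from one allele at one age.

Recovery supports rescue, but these genes also answer to DAF-12. To attribute the change, measure the effect of daf-10 in daf-16 null and daf-12 null backgrounds, comparing each double with its single null. Call it DAF-16-dependent only if it shrinks without daf-16, with a significant interaction in a two-way ANOVA on ΔCt.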